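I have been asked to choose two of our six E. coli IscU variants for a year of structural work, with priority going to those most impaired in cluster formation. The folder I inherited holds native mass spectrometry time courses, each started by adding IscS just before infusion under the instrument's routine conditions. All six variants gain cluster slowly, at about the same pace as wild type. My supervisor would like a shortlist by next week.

Before I choose anything, I need to know whether these curves could have revealed a defect. If sulfur arrives slowly enough, every scaffold waits on IscS and all of them look similar. Routine conditions probably means ammonium acetate, which cuts desulfurase activity severalfold. Sharp peaks would give me no warning, and neither would bound pyridoxal phosphate. I will check the run records, and if they say acetate, I cannot base the shortlist on this folder.

Adding enzyme is tempting, but going much beyond one IscS per fifty IscU would bury the product among +32 Da sulfur adducts. I need to change the medium.

I will strip zinc equally from all seven scaffolds, since leftover zinc would imitate an iron-binding defect. Then I will move them and IscS into deoxygenated 200 mM ammonium formate, pH 8.0, keeping oxygen under 2 ppm. Each reaction gets 10 µM IscU, low enough to limit clogging, plus 20 µM ferrous ammonium sulfate, 50 µM L-cysteine, 2 mM DTT and finally 0.2 µM IscS.

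Even formate costs some activity, so sealed cuvettes come first. I will follow each protein at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, calculating ε = A/(IscU concentration × path length). Dividing the initial slopes tells me the cost. Above all, I need the variants to rank alike in both media.

Next I will infuse freshly started reactions, write down each dead time and collect 25–30 minutes of spectra. The cluster-bound share of total IscU signal should track the absorbance. I will confirm that the peak at roughly +174–176 Da moves about 2 Da with iron-57 and 4 Da with sulfur-34 cysteine.

I will nominate variants that lag in both buffers, quoting their mass spectrometry rates relative to wild type in formate. If none lags, I will say so.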